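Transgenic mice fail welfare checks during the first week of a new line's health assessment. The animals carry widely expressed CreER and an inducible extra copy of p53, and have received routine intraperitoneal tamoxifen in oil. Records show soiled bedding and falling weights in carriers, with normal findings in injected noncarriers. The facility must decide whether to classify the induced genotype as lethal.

Suspect the injection route before classifying the line. Oil-borne tamoxifen in the abdomen can badly damage a p53-sensitized gut, even when the genotype is otherwise survivable. Noncarriers lack that vulnerability and cannot exclude this cause.

With approval, repeat the identical doses subcutaneously in a few fresh carriers. Follow daily weight and intestinal histology, and verify by PCR that recombination is comparable between routes. Healthy, equally induced carriers implicate the procedure. Treat this as a diagnostic test, since experience is limited to E3-dead MDM2 and other lines may behave differently.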